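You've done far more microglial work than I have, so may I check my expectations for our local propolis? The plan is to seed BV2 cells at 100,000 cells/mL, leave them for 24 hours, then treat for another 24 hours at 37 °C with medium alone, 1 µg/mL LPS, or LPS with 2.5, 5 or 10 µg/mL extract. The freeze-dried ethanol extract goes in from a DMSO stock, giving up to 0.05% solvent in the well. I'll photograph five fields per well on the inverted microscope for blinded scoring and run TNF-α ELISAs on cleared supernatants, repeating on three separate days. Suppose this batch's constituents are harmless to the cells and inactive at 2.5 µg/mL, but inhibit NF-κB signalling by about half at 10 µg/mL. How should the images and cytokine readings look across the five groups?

My first thought is what else enters the wells with the propolis. DMSO can change cell shape or kill cells, but that generally takes roughly 0.5 to 1% or more, at least ten times your maximum. At 0.05% it is very unlikely to matter, though I'd match it across groups. Freeze-drying has removed the ethanol.

Could the extract's coloured polyphenols disturb the ELISA? At 10 µg/mL or less, followed by sample dilution and washes before colour development, I can't see enough remaining to imitate substantial inhibition. TNF-α is secreted and soluble, so clearing the supernatant keeps it in your sample.

I therefore expect the medium-only cells to be mostly small and rounded or spindle-shaped, some with fine processes, and to release little TNF-α. LPS should give more enlarged, flattened or amoeboid cells and a large TNF-α rise. The 2.5 µg/mL group should resemble LPS alone, and 5 µg/mL will probably be intermediate. At 10 µg/mL, I expect fewer activated-looking cells, no cell loss and clearly lower TNF-α, perhaps roughly half the LPS value but still well above baseline. The ELISA should show this more clearly than the images, since BV2 shape varies even at rest.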